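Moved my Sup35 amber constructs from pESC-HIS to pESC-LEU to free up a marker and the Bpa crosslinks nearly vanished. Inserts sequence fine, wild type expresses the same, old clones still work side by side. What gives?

My best bet is the leucine tRNA gene just upstream of LEU2 in pESC-LEU, which can greatly reduce Bpa incorporation. The mechanism is uncertain: it may put leucine at your amber codon or interfere with the engineered tRNA. Wild type wouldn't reveal either.

Blot old and new clones grown with and without Bpa. Full-length protein without Bpa only in the new clones means readthrough. Check that those transformants haven't become [PSI+], which also increases readthrough.

If full-length protein is scarce even with Bpa, also suspect loss of the synthetase plasmid. Check that it isn't also LEU2, then retransform and select for both.

The quickest fix is returning to pESC-HIS and moving your other construct to LEU2 only after testing it, or using URA3 instead. To keep pESC-LEU, cut within the tRNA gene with HpaI and SfoI, checking that neither cuts elsewhere, and religate the blunt backbone. Confirm the junction and growth without leucine, then compare crosslinking with an unrepaired clone.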